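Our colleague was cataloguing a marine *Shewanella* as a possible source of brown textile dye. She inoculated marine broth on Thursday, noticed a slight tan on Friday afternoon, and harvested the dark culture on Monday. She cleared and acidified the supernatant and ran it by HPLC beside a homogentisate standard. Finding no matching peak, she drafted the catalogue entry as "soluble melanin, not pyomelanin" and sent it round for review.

Filing this entry could exclude the very pathway that made the dye. Homogentisate is consumed on the way to pyomelanin, and the free compound can be almost exhausted well before the broth stops darkening. Monday's trace could be empty whichever pigment this is, and acidifying at harvest cannot recover what has already reacted.

The sample to take was Friday's slight tan. She should start a fresh flask on a day that lets her watch it, and follow filtered supernatant at 400 nm. She should collect at the first colour, with samples on either side spaced by 12 h at most. Those extra samples matter because the timing guidance comes from *Aeromonas* and may differ for *Shewanella* in marine broth.

Each aliquot should be spun at 16,000 × g for 10 min, given 100 µL of glacial acetic acid per mL of supernatant, spun again and frozen at −20°C. She can then repeat her HPLC at 290 nm and confirm any peak by spiking. Until then, the entry should read "precursor undetermined".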